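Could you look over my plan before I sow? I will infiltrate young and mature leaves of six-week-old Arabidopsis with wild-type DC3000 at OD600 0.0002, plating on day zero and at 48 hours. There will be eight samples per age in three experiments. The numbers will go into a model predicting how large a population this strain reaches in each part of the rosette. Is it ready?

Your assay uses an organism that manipulates the tissue it tests. Such a tool misleads when its reading is taken to describe the undisturbed host. Here, wild-type DC3000 can grow equally at both ages even though a coronatine-deficient mutant grows better in young leaves, probably because coronatine suppresses salicylic acid defenses. Labs disagree on this, so anyone claiming equal basal resistance should check with both strains.

Your model, however, predicts populations of the wild type itself. Whatever it does to the leaf belongs in that prediction, and its own counts are the right measure.

Go ahead with the single strain. Confirm that day-zero counts match, calculate mean log₁₀ CFU/cm² with a confidence interval for each age, and enter those values as wild-type DC3000 growth.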